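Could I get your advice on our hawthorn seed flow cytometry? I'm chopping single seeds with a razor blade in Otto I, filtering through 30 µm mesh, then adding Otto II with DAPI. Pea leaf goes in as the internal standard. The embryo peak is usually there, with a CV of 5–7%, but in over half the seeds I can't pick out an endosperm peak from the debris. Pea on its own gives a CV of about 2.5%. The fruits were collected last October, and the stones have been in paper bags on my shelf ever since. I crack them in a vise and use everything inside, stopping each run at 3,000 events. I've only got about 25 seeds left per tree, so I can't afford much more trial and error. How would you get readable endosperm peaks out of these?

My best bet is that debris and phenolics from the seed coat are burying a small endosperm peak, and 3,000 events is too few to reveal it. Your pea CV suggests the instrument is fine, and dry storage since October is usually fine too.

Peel off the brown coat under a dissecting scope, taking care to keep the thin, whitish endosperm, which can cling to it. If it won't peel, soften the seed on damp paper overnight in the fridge. Use all the endosperm with only a small piece of embryo, ideally the radicle end, since the cotyledons add oil and swamp the signal. Save the remainder for a rerun, and skip shrivelled seeds.

Chop briefly with a fresh blade in 0.5 ml of ice-cold Otto I with just a sliver of pea. Filter, add 1 to 2 ml of Otto II containing 4 µg/ml DAPI and 2 µl/ml mercaptoethanol, and read after about five minutes. Run slowly, trigger on DAPI with the threshold above the smallest debris, and collect 10,000 to 20,000 events, aiming for several hundred endosperm nuclei.

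Check your axis too. Sexual endosperm sits at 1.5 times the embryo position, but apomictic hawthorn endosperm is often at 2.5 to 3 times or higher and could be off scale. A log display helps. A peak at exactly twice the embryo may just be G2.

Practise on spare haws first, comparing a few whole and peeled seeds. If pea broadens when chopped with seed, phenolics are likely, so add 1% PVP to Otto I. If pea stays sharp but debris remains, spin the filtrate at 150 g for five minutes and resuspend in fresh Otto I. Failing that, try Woody Plant Buffer.

Then test three seeds from one study tree before committing the rest. For stubborn ones, run endosperm and embryo separately, each with pea. Pool only as a last resort, since you lose the individual calls.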